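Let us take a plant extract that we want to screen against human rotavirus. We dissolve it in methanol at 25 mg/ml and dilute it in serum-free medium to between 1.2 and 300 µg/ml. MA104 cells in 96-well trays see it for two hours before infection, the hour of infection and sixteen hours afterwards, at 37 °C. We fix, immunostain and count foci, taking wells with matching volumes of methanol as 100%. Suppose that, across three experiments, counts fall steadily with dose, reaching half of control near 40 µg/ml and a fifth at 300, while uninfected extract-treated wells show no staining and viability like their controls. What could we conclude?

A cell in the highest-dose well first meets 300 µg/ml extract and 1.2% methanol, while one near the midpoint meets only 0.16% methanol. It then spends nineteen hours without serum, which MA104 monolayers ordinarily tolerate well. Solvent could slightly affect its membranes, and some will evaporate at 37 °C, but the matched control cell experiences the same solvent, starvation and medium changes. These cannot reasonably account for a twofold to fivefold difference.

The more serious possibility is that the extract leaves the cell too sick to make viral antigen, or causes it to detach before counting. Explaining the result that way would require roughly half the cells to be lost or disabled at 40 µg/ml and four fifths at 300. Damage on that scale should show in the uninfected treated wells, yet their viability matches the controls. Plant reductants can inflate tetrazolium readings if that is the assay used, but they would have to offset cell loss closely across the dose range, which is unlikely.

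When virus arrives, the cell has already had two hours of exposure, and the virion meets the extract too. Attachment, entry and antigen production all proceed in its presence. Sixteen hours is ample for an ordinarily infected cell to become stainable, so fixation captures the state of interest. The blank uninfected wells show that the extract creates no false foci. A missing focus could reflect an inactivated particle, blocked entry, or suppressed or delayed replication, all of which count as inhibition.

The extract therefore shows reproducible, dose-dependent anti-rotavirus activity in MA104 cells, with an EC50 near 40 µg/ml and about 80% inhibition at 300 µg/ml, without detectable cytotoxicity. The CC50 exceeds 300 µg/ml, giving a selectivity index above about 7.5. The active constituent and the affected stage remain open, and fractionation and time-of-addition experiments are the sensible next steps.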